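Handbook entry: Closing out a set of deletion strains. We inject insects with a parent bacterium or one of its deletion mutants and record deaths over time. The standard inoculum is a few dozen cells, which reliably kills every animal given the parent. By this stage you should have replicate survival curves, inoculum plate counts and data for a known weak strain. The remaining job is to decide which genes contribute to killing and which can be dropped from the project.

The parent leaves no survivors, so even this small inoculum may saturate the assay. A mildly impaired mutant can probably still overwhelm the host, and the weak control proves only that large defects are visible. Before dropping a gene, do the following.

1. Dilute the parent in threefold steps to about 90–95% mortality, because outcome defines a low dose.
2. Test every strain there and threefold higher, with over 50 insects per group. A mutant can match the parent at the upper dose yet separate at the lower.
3. Plate each inoculum, since a slight shortfall mimics attenuation. Calculate the uninfected fraction, exp(−m), for a mean of m cells, since empty injections also produce survivors.
4. Watch well past the usual killing window, because deaths will come later.
5. Run log-rank tests against the concurrent parent at each dose. Report timing and final survival, since either can change.
6. Repeat with independent cultures and ideally complement, to tie the defect to the gene.

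Evidence across systems is thin, so titrate each one yourself.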